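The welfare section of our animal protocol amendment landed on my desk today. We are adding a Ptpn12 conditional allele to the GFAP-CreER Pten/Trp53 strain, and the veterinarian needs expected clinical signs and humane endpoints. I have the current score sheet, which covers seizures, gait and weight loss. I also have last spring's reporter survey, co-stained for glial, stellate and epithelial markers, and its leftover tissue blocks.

Normally I would list the lineages in the survey and carry over the old score sheet. The flaw is that the survey could only identify cell types someone expected. Occasional recombined endothelial cells in the dermis would have been written off as Schwann cells. They form no lesions after Pten/Trp53 deletion, but taking out Ptpn12 as well can leave nearly all animals with angiosarcoma.

Before predicting signs, then, I need those blocks recut and stained for CD31, along with uninduced controls. Skin from the head, extremities and perianal area comes first, followed by mediastinum and the rest. I'll trace each vessel through a confocal stack and ask whether its lining carries reporter. For each site, I'll record positives over total endothelial cells, sampling several animals. Zero in 300 would still allow about 1%, so I'll aim for 3,000.

I can't assume our strain behaves like the single line this is known from. If its endothelium is labeled, though, the amendment will name vascular tumors as a possibility and include skin inspections, with endpoints for dark, enlarging or bleeding lesions.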